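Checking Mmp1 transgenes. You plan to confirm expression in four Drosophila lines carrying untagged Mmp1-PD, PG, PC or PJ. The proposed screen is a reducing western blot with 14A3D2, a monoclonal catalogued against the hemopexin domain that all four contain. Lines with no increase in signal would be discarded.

Screen the PJ line with an antibody raised entirely against shared sequence. The 14A3D2 immunogen extends into PF's alternatively spliced tail, and the clone misses PJ despite its hemopexin domain, so you could discard a good line. It does detect PC, as well as PD and PG, which are identical to PF.

Before adding other isoforms, group identical proteins and align each with the whole immunogen. Partial matches are uncertain, so test those you need as separately expressed, tagged proteins. Keep 14A3D2 for the PD, PG and PC lines.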